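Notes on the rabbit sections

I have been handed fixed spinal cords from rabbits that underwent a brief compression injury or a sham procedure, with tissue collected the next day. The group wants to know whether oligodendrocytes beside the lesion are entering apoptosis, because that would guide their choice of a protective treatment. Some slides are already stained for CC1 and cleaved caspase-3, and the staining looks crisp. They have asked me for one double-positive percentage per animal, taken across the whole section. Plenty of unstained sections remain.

Before counting, I need to know what the CC1-positive cells are. In mice, grey matter neurons near a contusion can pick up CC1 labelling by 24 hours. If that happens here, I could mistake dying neurons for dying oligodendrocytes and point the treatment at the wrong cells. The evidence is slight, and I cannot assume it extends to rabbits or compression, so I will have to look.

Crisp staining does not reassure me, and neither would a blank IgG control. Even perfect shams would settle nothing, since the neuronal labelling only appears after injury.

First, I will drop the whole-section percentage and outline grey and white matter separately, keeping distance from the lesion centre the same across animals.

Next, I need NeuN alongside CC1 and cleaved caspase-3, using antibodies that work in rabbit tissue. Scoring overlap cell by cell in injured and sham cords will estimate f, the neuronal share of CC1-positive cells. Damaged neurons can lose NeuN, so I will also watch for big cell bodies with big, pale nuclei.

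The most important addition is SOX10. No grey matter cell goes into my oligodendrocyte column without both CC1 and a SOX10-positive nucleus. For each rabbit, I will work out caspase positivity in those cells, O, and separately in CC1-positive neurons, N. Pooling them would give f × N + (1 − f) × O, which could climb without any extra oligodendrocyte death.

Then I will see whether O itself differs between groups. White matter should be the safer test, since CC1 holds up there in injured mice, but it cannot tell me what the grey matter cells are.

If the extra antibodies will not work, I will limit my oligodendrocyte claims to white matter and tell the group that the grey matter cells remain unidentified and could be neurons.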